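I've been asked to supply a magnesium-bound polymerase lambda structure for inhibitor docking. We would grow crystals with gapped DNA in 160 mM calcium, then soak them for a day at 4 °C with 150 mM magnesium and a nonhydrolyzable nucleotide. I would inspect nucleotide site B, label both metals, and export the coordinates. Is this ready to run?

I would be letting one site vouch for another. Yet adjacent pockets can replace their contents at very different rates, so a successful swap in one leaves the other unproven. Here the unproven pocket is catalytic site A. If calcium stays there, I will hand over an oversized coordination shell labelled magnesium, and every docking run will inherit it.

In this enzyme, A can indeed stay about 70-80% calcium after such a soak, for unknown reasons, while B becomes entirely magnesium. Even product from a reactive nucleotide wouldn't prove exchange.

So the plan needs another step. I'll refine A as calcium and magnesium, starting at 0.7 and 0.3 with a total no greater than one, and inspect the anomalous map. Because docking needs a pure magnesium site, I'll also set up calcium-free crystals and use those unless I can verify the exchange directly.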